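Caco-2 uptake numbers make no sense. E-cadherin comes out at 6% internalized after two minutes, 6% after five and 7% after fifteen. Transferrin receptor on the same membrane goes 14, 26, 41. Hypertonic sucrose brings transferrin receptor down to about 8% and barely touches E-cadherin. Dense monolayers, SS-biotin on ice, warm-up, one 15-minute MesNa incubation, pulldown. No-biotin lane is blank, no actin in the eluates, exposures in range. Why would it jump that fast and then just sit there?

That 6% is most likely surface E-cadherin that escaped stripping. A flat, sucrose-insensitive signal fits biotin sheltered at dense junctions, while transferrin receptor is behaving normally.

Check by labeling and stripping cells that never leave the ice. If they also give about 6%, that's your floor.

Next time, use three 15-minute cold strips with fresh 50–100 mM MesNa at pH 8.6, from both sides if on filters, then quench with iodoacetamide. If the floor persists, try subconfluent cells or add 2 mM EGTA during stripping only. Subtract each protein's own zero and extend to 30 and 60 minutes, since junctional E-cadherin internalizes slowly.

If the zero is clean, you may have a small, rapidly recycling pool, which should accumulate at 18 °C.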